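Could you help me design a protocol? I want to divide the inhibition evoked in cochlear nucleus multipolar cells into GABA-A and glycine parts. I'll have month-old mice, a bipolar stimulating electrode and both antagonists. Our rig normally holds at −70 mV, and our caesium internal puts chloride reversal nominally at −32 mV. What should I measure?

Be careful about carrying one house setting into a comparison of two different things, because it may leave one of them barely able to register. Microbiologists meet this with Candida: a medium chosen for host cells lets the reference yeast invade, while capable clinical isolates look inert.

Your house setting is −70 mV, which may leave GABA almost no driving force. Its current can reverse roughly 30 mV below nominal, and 10–15 mV below glycine's in the same cell, making the GABA/glycine ratio three or four times too small. Not everyone finds this, and its origin is unknown, so look for it yourself.

Measure a current-voltage curve for each component in each cell. Run randomized 10 mV steps between −105 and +15 mV, with four repeats and ten seconds between trials. Repeat in strychnine, then verify that gabazine removes the remainder. Correct for junction potential and series resistance before subtracting to recover glycine. Report both reversals, and divide up the inhibition by slope conductance at −60 mV.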